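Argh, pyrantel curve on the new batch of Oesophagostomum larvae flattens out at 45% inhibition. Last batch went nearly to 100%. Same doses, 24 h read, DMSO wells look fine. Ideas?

My bet is the larvae, since a plateau suggests that some of them aren't responding or aren't getting the drug.

- Incomplete exsheathment or a different larval age comes first. Look for sheaths on the survivors and, if you normally exsheath, redo it aiming for over 90%.
- Pyrantel stock may have degraded or precipitated, especially the poorly soluble pamoate. Make it fresh, protect it from light, and check the top wells for crystals.
- The batch could contain resistant worms or free-living contaminants, so check its source and morphology.

Run old and new larvae, if you have both, against old and fresh stock, with levamisole alongside. Read at 2 hours as well as 24, because worms can recover from paralysis. If only the new batch still plateaus, get another culture.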